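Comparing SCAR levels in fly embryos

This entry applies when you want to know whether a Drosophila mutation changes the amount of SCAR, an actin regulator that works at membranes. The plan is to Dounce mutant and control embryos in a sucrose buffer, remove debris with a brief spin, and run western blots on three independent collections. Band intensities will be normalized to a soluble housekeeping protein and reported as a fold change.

Take the fold change from uncleared homogenate, and keep the pellet. In detergent-free C. elegans homogenates, even ten minutes at 1,000 rpm pellets a large share of the related protein WVE-1, and that share depends on genotype. This has not been established in flies, but the precaution costs only a few lanes.

1. Collect embryos of matching age and homogenize them alike, so that stage and breakage are comparable.
2. Before spinning, mix each homogenate and save an aliquot as input. This step matters most, because only this sample still contains all the SCAR.
3. Spin the remainder as usual, transfer the supernatant and note its volume. You have now divided the protein between two fractions.
4. Resuspend the pellet to that same volume, so that the two bands can be compared directly.
5. Boil input, supernatant and pellet in SDS sample buffer, and load equal volumes without another spin. Loading the fractions by equal protein mass would undo the volume matching.
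6. Probe for SCAR and the soluble control within the linear range of detection. Pellet (P) plus supernatant (S) should match the equivalent input, which confirms that you have accounted for the protein.
7. Calculate p = P/(P + S) for each genotype. The mutant-to-control ratio in the supernatant equals the total ratio × (1 − p_mutant)/(1 − p_control), so unequal shares can create an apparent loss that a soluble loading control will not correct.
8. Look at the soluble control across the fractions. If it also shifts, or a fresh collection disagrees, suspect uneven breakage and first try closer staging and more thorough homogenization.
9. Report the normalized input ratio as the change in abundance, with the pelleted shares beside it. If the shares are negligible or equal, use cleared extract for later blots of these genotypes at these settings. If they differ, continue with uncleared samples.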